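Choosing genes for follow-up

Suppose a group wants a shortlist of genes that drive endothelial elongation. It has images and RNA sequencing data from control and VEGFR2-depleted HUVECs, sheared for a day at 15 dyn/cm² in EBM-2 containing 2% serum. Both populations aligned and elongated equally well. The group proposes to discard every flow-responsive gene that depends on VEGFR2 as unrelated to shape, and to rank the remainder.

This filter assumes that VEGFR2 is dispensable generally, although the images address only one medium. In M199, HUVECs do need it to align and elongate, whether or not growth supplements are present. Filtering on EBM-2 results could discard genes that matter there.

Keep those genes until the premise has been checked. Shear control and depleted cells in both bases, holding donor constant, serum at 2% and stress at 15 dyn/cm². Introduce each medium four hours ahead of flow. Add Tie-2 depletion, which should impair remodeling in both. From ellipses fitted to over 500 VE-cadherin outlines in at least five fields, obtain each channel's major-to-minor axis ratio and parallel and perpendicular fractions. For each measure, estimate:

Interaction = (knockdown − control) in M199 − (knockdown − control) in EBM-2.

This local check matters because the medium effect rests on little replication. If the defect appears only in M199, collect RNA there before ranking VEGFR2-dependent candidates, and label the original shortlist as specific to EBM-2.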